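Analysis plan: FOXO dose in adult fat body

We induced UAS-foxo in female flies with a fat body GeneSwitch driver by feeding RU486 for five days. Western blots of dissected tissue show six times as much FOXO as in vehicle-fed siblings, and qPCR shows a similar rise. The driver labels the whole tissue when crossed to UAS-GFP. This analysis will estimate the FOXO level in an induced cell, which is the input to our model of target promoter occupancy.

We will measure how many cells accumulate FOXO before assigning any cell a dose. GFP shows where the driver is active, but another protein may build up in only a minority of those cells. Blots and qPCR both average over cells, so their agreement cannot exclude this. How often it happens is unknown, which is why we will check our own construct.

1. We will immunostain FOXO in induced and vehicle-fed flies, matching the age, RU486 dose and feeding time of the blotted samples.
2. Cells will be identified by DAPI so that negatives are counted. We will record each cell's background-subtracted intensity, keeping the brightest below saturation.
3. If the whole distribution shifts together, we will use sixfold as the per-cell estimate. Otherwise, we will set a threshold from the vehicle controls and calculate each fly's responding fraction, f.
4. The responders' mean fold change will be R = [B − (1 − f)r]/f, where B is the blot ratio and r is the other cells' level relative to baseline. If f were 0.2 and r were 1, our B of 6 would mean 26-fold in responders and no change in the median cell.
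5. We will bootstrap over biological replicates, repeat the calculation at several thresholds, and compare R with the imaged intensities, allowing for differences between nuclear and total FOXO.
6. We will run the occupancy model separately at R and r, then weight its outputs by f and 1 − f. Occupancy saturates, so running it at the mean dose would mislead. Cell-autonomous target changes will also appear diluted in bulk RNA.

The conversion assumes similar cell sizes and baseline levels. Weak induction missed by the stain would make R too high, while unresponsive tissue carried over in dissection would make it too low. If staining proves impossible, we will report sixfold as a tissue average and model a range of plausible fractions.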